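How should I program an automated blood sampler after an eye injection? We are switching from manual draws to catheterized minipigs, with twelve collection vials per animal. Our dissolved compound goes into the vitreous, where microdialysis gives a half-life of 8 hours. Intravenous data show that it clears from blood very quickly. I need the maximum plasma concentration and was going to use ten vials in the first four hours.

Spread them out. Drug leaving the vitreous can cross an almost equally slow intermediate stage, pushing the plasma peak to 10–24 hours. Other drugs peak early, so simulate both direct entry and a transit compartment, varying its exit rate from one-third to three times the vitreal rate. Try 0.5, 1, 2, 4, 6, 9, 12, 16, 20, 24, 36 and 48 hours. Then fit that exit rate to your plasma results, holding the microdialysis and intravenous rates fixed. Findings vary between labs, so check whether the delay actually improves your fit.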